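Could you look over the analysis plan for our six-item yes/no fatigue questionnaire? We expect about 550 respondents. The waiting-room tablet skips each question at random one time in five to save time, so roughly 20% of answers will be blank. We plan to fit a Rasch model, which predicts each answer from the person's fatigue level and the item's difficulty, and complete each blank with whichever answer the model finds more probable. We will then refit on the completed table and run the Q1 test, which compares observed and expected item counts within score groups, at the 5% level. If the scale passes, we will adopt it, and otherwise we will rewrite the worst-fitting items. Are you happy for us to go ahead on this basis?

Let's follow the data through each step. Blanks would worry me if tired people were more likely to leave them, but the tablet skips at random, so the observed answers are an unbiased sample. You will also have about 440 answers per item, which is plenty for estimating six difficulties.

Now consider filling them in. Where the model gives a 70% chance of yes, real people would say yes seven times in ten, but your rule enters yes every time. A fifth of the table therefore becomes more orderly than the Rasch model allows, and each filled answer echoes the few others that person gave.

My first instinct is that this would flatter the fit, since the model supplied the answers. But does Q1 reward orderliness? It checks whether the yes counts in each score group match the predicted probabilities, and responses that are too predictable depart from those too. Refitting could absorb some of the distortion by spreading the difficulties apart, but probably not all of it. The filled answers switch abruptly from no to yes as fatigue rises, whereas the model requires smooth curves with a common slope. They also shift people between score groups, and the test counts roughly 660 manufactured answers as real observations.

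So the 5% level no longer holds. I am sure the usual calibration is unjustified, and I think the larger risk is that a sound scale fails and you rewrite good items, although how often depends on the difficulties and the spread of fatigue.

Could you use only complete questionnaires? That would be valid, but 0.8 to the sixth power is about 26%, leaving roughly 144 people and little power. Fortunately, Rasch estimation does not need a complete table.

I would not go ahead as written. Leave the blanks empty, fit by conditional maximum likelihood, and calculate the Q1 comparison from each person's answered items and their score on those. Take its p-value from simulated Rasch datasets with the same skipping, each refitted the same way, and let that result decide between adoption and rewriting.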